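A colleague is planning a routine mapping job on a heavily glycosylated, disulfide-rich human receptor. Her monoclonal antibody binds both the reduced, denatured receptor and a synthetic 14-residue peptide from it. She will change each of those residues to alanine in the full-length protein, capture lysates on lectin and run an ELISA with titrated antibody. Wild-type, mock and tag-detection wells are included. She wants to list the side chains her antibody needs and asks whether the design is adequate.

The point to review is what she will claim from the wells. Lectin-capture ELISA needs a second look when retained binding of conformational antibodies is offered as proof that a fold tolerates substitution. In the hepatitis C envelope complex E1E2, mutants can pass that test and still look globally misfolded by flow cytometry of fixed, permeabilized cells, with neither format established as the better judge.

Her antibody, however, recognizes a short peptide and the reduced, denatured protein. Its epitope is linear, and either format can identify the key residues of a linear epitope. Her list makes no claim about whether the receptor folds, so adding cytometry with a conformational panel would address a question she isn't asking.

She should keep the antibody in its linear range, subtract the mock signal and express each mutant relative to wild type. The tag wells will show whether a weak signal merely reflects less captured protein. The design is adequate, and she should run it as planned, reporting the positions where ELISA binding is lost while tag signal is retained.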